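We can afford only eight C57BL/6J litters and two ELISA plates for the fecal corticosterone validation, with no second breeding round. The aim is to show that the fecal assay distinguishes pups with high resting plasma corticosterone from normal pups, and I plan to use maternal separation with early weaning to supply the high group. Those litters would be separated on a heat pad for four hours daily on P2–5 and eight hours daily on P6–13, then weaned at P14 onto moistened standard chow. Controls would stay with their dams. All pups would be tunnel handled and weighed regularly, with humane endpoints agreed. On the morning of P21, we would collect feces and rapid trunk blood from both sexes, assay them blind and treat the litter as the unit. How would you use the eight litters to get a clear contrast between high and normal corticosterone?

Your high group has to be high on the morning of P21, a week after the last separation, and this protocol doesn't guarantee that. Early adversity can alter stress responses while leaving resting corticosterone nearly normal. Weaning at P14 might keep it raised through poor feeding, but probably unevenly, and with four litters per arm you could easily end up with overlapping groups. Tunnel handling, rapid morning bleeds and blinding deal well with sampling artifacts, but they can't create a contrast.

Even a good plasma difference would leave a problem. Corticosterone is metabolized in the liver, passed into bile and altered by gut bacteria before your antibody sees it. Early weaned pups will have eaten only chow for a week, while controls will still be taking milk. I would expect differences in gut flora, transit and fecal bulk, any of which could change the reading per gram without a matching change in plasma. You couldn't tell whether the assay was detecting hormone or weaning.

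Supplying corticosterone directly avoids both problems, although the route matters. In food or water, intake would vary with suckling, the dam would be dosed too, and spilled or unabsorbed hormone could reach the feces without entering the pup's blood. A single ACTH injection would give a brief plasma peak that appears in feces hours later. Slow release under the skin better resembles a sustained resting elevation and sends the hormone through normal excretion. Littermates could pick up a little by eating feces, but I expect that to be small beside the dose, and their plasma will show whether they stayed normal.

I would drop the separation and keep all eight litters with their dams. With the amendment approved, randomize one pup of each sex per litter, where numbers allow, to subcutaneous slow release corticosterone from about P18, and a matching pair to vehicle. That gives eight within-litter comparisons and 32 pups, fitting one plasma plate and one fecal plate in duplicate. Since dose is the main uncertainty, run the earliest litter's plasma on a few strips before dosing the rest, budgeting wells for the extra standards. I am fairly confident this will give you a clear contrast, though it validates detection of high circulating hormone rather than of early life stress.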